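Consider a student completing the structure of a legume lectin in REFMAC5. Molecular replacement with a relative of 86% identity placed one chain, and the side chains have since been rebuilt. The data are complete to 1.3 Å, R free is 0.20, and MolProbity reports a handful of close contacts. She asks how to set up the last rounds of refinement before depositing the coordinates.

Diffraction data arise from scattering by the electrons in many copies of a molecule, and the more alike those copies are, the further the pattern extends. Poorly ordered crystals give few reflections, leaving the model heavily dependent on restraints. When resolution is worse than 3 Å, riding hydrogens in REFMAC5 tend to raise R free by about half a percentage point. They are then omitted by default, and a homologue-restrained run is followed by a separate jelly-body run.

The lectin data reach 1.3 Å, far outside that range, so ordinary practice applies. The student should include riding hydrogens with MAKE HYDROGEN ALL. They account for a small but real share of the scattering and help to resolve close contacts. She should use automatic weighting and standard geometric restraints. Her own data define the atomic positions, so she needs neither homologue nor jelly-body restraints.

She can then add waters and alternative conformations, test anisotropic B factors and keep them if R free falls, and validate the model before deposition.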